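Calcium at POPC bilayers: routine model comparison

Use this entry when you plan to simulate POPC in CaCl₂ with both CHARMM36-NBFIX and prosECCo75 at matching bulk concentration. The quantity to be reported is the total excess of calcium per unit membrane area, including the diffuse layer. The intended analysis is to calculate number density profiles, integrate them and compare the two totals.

Profiles mislead when the question is how many ions touch POPC, since NBFIX binds far fewer than prosECCo75 while giving a similar curve. That question needs contact counts. A total excess includes ions whether or not they touch a lipid, so integration is the right analysis here.

1. Centre the bilayer in each equilibrated frame, because drift smears the profiles.
2. Calculate calcium and water number densities along the normal, using identical bins so that the models are treated alike.
3. Read both bulk densities from the plateaus far from the membrane. These set the baseline, and any error in it accumulates across the integral.
4. Scale the water profile by the bulk ratio of calcium to water, and subtract it from the calcium profile. This removes the calcium that the same water would hold in bulk.
5. Integrate the difference across the box and halve it, because the bilayer has two faces.
6. Estimate uncertainty from time blocks, since neighbouring frames are correlated, and report the two surface excesses as the comparison.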